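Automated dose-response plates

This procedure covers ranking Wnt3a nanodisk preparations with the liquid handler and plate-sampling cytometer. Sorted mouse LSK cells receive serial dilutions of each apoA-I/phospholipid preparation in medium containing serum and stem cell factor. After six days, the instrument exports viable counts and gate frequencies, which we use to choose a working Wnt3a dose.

1. Run an empty-disk dilution series beside every loaded series, and keep buffer wells. Carrier dose climbs with Wnt3a dose, and the carrier alone can increase total and absolute LSK numbers. HDL's inhibition of progenitors in vivo or with LDL present is no guide to these plates.
2. Match lipid composition, lipid and apoA-I amounts, residual detergent and medium changes at every dilution, because any mismatch will be scored as Wnt3a activity.
3. Record viable cells per well and multiply by their LSK fraction. Keep both counts, as frequencies can miss expansion.
4. At each dose, compute carrier effect = empty/buffer and added cargo effect = loaded/empty. Judge Wnt3a by the latter, paired across independent runs, because loaded/buffer combines both effects.
5. Keep the empty series for all six days even if an early β-catenin assay is negative, since disks can drive growth without detectable stabilization.
6. Recheck after changing serum or cytokines. The carrier effect rests on little evidence, and its direction may differ in other media.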